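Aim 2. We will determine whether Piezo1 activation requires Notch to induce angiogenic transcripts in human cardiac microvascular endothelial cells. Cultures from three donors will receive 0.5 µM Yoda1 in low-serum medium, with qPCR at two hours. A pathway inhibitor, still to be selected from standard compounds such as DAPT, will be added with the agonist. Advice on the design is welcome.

Review: The unselected inhibitor carries this entire aim. When a compound suppresses two things that both feed an outcome, the one it is famous for gets credited with both. Catalase, for instance, is added to honey to reveal how much bacterial inhibition comes from peroxide, but it also relieves inhibition by methylglyoxal and can inflate the answer.

In your cells the two things are Notch cleavage and the calcium entry upstream of it. Expect 10 µM DAPT to remove something like 30% of the Yoda1 calcium response. A transcript needing only calcium could then appear partly Notch-dependent, so a modest decrease would establish nothing about γ-secretase.

Please specify the ADAM10 inhibitor GI254023X at 5 µM alongside DAPT, since it suppresses Notch1 cleavage with no detectable effect on entry. Include parallel fura-2 recordings using the same doses and timing, and a cleaved Notch1 blot at 30 minutes. Because both proteases have other substrates, confirm hits by NOTCH1 knockdown, checking calcium there as well.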